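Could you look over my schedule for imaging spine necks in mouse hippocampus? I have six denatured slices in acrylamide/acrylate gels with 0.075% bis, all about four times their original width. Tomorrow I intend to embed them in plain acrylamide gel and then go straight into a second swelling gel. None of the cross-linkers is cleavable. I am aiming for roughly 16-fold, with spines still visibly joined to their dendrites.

Make room for a radical treatment before each remaining casting. Bis that reacted at just one end leaves vinyl groups hanging from the network, where no rinse can remove them. On your schedule, new chains could incorporate them and join the gels, which may make swelling smaller or uneven.

1. Quench these groups with 0.2% ammonium persulfate and 0.2% TEMED in pure water containing no monomer. Rock gently for 2.5 hours at 37 °C.
2. Give two 30-minute water washes, first at 37 °C and then at room temperature, so residual initiator cannot set your next solution early.
3. Immunolabel if required, re-expand in water, and cast the uncharged gel. It keeps the ionic monomers from roughly halving your sample's width.
4. Repeat the quench and washes, since that gel adds fresh vinyl groups. Confirm that your fluorescence survives.
5. Infiltrate and polymerize the final gel, then swell it in water.

Some recipes reach your target without quenching, and its separate contribution is not established. Leave one neighboring slice untreated, and compare scale, distortion and neck continuity in registered before-and-after images.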